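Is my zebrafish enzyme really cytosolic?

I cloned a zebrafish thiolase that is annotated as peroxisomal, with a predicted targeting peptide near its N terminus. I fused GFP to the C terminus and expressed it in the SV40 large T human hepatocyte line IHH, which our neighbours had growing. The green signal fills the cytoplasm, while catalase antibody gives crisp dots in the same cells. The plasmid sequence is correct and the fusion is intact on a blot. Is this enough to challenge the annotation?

No. Repeat the transfection in HepG2 cells or control skin fibroblasts before concluding anything.

Peroxisomal thiolases typically use an N-terminal signal called PTS2, and IHH is missing its receptor, PEX7. Even the cells' own thiolase is stranded in the cytosol. Your catalase dots only vouch for the other import route, PTS1.

Here is how I would settle it.

1. Put your fusion and a known PTS2-GFP into separate wells of both HepG2 and IHH, then counterstain for catalase. If your fusion overlaps the catalase dots in HepG2, it can target peroxisomes. If it stays diffuse there while the reporter forms dots, you have reason to question the signal or the construct.
2. Stain untransfected cells for thiolase and catalase, adding PEX7-deficient cells if you can borrow some. When only thiolase is diffuse, the host has a PTS2 problem. When both are, suspect a broader one.
3. Blot native thiolase and alkyl-DHAP synthase. Cleavage happens after import, so seeing only the larger forms means they never got in.
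4. Give IHH the reporter plus either PEX7 or PEX5L, since losing either can block this route. After three days, expect dots only with PEX7.
5. For confirmation, blot PEX7 and amplify all its exons. Expect the protein to be undetectable and exon 1 to fail.

The defect is documented from just one stock, so those checks are worth doing on yours. It says nothing about other immortalized hepatocyte lines.

Do tell your neighbours that IHH is also markedly short of phytanic acid α-oxidation and plasmalogens, despite healthy β-oxidation. They can check with labelled substrates and dimethylacetal-to-methyl-ester ratios. Either replacement host suits α-oxidation, but plasmalogen work belongs in control fibroblasts. HepG2 can be very low in plasmalogens and must be measured against fibroblasts first.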